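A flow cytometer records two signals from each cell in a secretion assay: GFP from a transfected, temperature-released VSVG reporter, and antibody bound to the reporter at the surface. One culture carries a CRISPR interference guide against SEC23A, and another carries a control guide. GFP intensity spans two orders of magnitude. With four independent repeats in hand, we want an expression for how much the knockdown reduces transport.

Suppose a cell holds cargo L and can export at most C during release. With spare capacity, it delivers a fraction f. In this simplified model, surface cargo is min(fL, C), so transport is T = min(f, C/L).

Knockdown lowers capacity to C′, with SEC23B probably supplying the remainder. While fL stays below C′, both cultures give T = f. Above that load, their ratio falls toward C′/C. Most cells carry modest loads, so pooling dilutes the defect, and gating out bright events removes its best evidence.

The calculation must therefore preserve load. Keep all healthy, GFP-positive, on-scale singlets, including surface-negative ones, and calculate background-corrected surface/GFP. In each repeat, cut both samples at the control's 40th and 80th GFP percentiles. Report R = median knockdown T / median control T for each class, naming high as primary beforehand. Across repeats, test log R against zero, then log R(high) − log R(low) for load dependence.

Inhibition might be a tenth at modest loads and approach a third at high loads. Evidence for these sizes is thin, so plot T against GFP and look for diverging curves.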